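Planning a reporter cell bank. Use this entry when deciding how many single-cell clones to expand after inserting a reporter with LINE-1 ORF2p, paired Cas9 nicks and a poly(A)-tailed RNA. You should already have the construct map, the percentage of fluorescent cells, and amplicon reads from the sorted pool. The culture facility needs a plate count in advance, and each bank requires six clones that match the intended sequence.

1. Calculate indel-free reads over quality-passing reads for each junction. Fluorescence hides first-strand errors, which apparently arise when ORF2p extends mismatched flaps on poly(A).
2. Check the first-strand binding site. At 13 nt, that junction may be half clean despite a nearly flawless partner.
3. Rebuild short sites at about 30 nt for roughly 80% clean reads. Going to 50 nt sacrifices efficiency. Remeasure both ends, since evidence across loci is sparse.
4. Divide six by the product of both clean fractions, then add spares, because this estimate assumes independent errors and intact payloads.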